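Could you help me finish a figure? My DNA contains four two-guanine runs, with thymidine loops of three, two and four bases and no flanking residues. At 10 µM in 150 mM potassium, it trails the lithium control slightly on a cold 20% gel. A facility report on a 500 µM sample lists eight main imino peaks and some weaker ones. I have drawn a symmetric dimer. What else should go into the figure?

Hold off on the drawing. A single strand folded into an anticlockwise chair can run exactly where your band does, alongside multimers, and eight peaks fit either a monomer or a symmetric dimer. I would proceed in this order.

First, get the actual chemical shifts. Several above 12.0 ppm favour a two-tetrad monomer. A set mostly below 11.7 ppm, with no more than about two higher, favours a multimer. Assess the strong and weak sets separately.

Second, make sure your annealed samples have had roughly two weeks in the cold, and repeat the gel and spectrum if they have not. Remember that lithium controls run a little ahead of unfolded DNA in potassium.

Third, move the NMR sample into D2O and measure at once and the next morning. A two-tetrad monomer's imino signals vanish straight away, but a multimer's buried tetrads keep some overnight.

Fourth, prepare one sample with tenfold less DNA and another with tenfold less potassium, which is often more revealing. Peaks that grow relative to the rest belong to monomers. This matters because your NMR sample is fifty times more concentrated than your gel sample. The dimer-to-monomer ratio is the association constant times the free monomer concentration, so a real dimer in the tube may barely exist in the lane.

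Fifth, heat and cool a 10 µM sample at 0.2°C per minute, following 295 nm. Separated curves suggest multimers. Overlapping curves support a monomer without proving it.

Finally, record circular dichroism. A shallow 265 nm trough in a slow monomer suggests the anticlockwise chair. Your loop lengths point the same way, with multimers expected at high concentration, but the precedent is thin, so establish topology by two-dimensional NMR.

Put the evidence and concentrations in the legend. Until you have them, leave the band's strand number unassigned.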